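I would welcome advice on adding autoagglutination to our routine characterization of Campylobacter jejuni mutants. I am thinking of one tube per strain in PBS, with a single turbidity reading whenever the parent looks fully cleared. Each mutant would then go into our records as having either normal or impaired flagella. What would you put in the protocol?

A quick reading could file a partly impaired mutant under "normal." The cjridA knockout consistently settles less than its parent at 24 hours in Mueller-Hinton (MH) broth with 0.002% Tween-20. There are hints, no firmer than anecdote, that the difference is lost in PBS or plain MH and fades by 48 hours.

Write in MH with Tween-20 at about 24 hours as the default, always including the parent and an aflagellate strain. Put 5 mL at OD600 1.0 in glass and withdraw the top 1 mL for a baseline. After the tube has stood untouched in air at room temperature, measure the top 1 mL again and report the percentage decrease. For every new mutant, also try all three media at about 2, 6, 24 and 48 hours, one tube per reading.

Will this catch every partial defect? No, the recipe is only established for cjridA in NCTC 11168 grown on MH agar. So retain a plain medium wherever it separates the strains, and complement any defect seen only with detergent. When no condition separates them, decide by microscopy and motility, including MH agar.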